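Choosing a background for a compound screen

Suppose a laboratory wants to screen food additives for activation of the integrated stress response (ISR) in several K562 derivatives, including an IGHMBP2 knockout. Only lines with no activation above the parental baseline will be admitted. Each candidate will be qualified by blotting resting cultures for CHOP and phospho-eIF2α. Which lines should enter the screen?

Measure ATF4 translation with a two-color flow reporter before admitting any line. IGHMBP2-knockout K562 cells show a modest reporter increase that both blots miss.

Divide the signal from mApple, placed behind ATF4's upstream open reading frames, by independently expressed EGFP, and check that falling EGFP does not explain a difference. Give the inhibitor ISRIB to every line, parental included, and separately re-express the missing protein. An excess that both significantly reduce is consistent with a mild ISR, though it does not prove extra phosphorylation. Admit lines whose reporter is inducible and whose resting ratio matches parental cells.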